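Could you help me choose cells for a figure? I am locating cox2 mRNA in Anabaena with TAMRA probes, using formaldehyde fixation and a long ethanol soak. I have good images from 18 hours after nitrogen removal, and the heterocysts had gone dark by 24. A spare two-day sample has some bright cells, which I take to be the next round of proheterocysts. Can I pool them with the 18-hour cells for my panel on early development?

This pattern can arise because heterocysts become temporarily undetectable, probably while their fresh envelopes exclude probes, and then label again with age. Your bright cells may therefore be mature.

Before pooling, classify them with the probe channel hidden. Weak pigment plus a thick brightfield envelope means mature, whereas weak pigment alone indicates a proheterocyst. Show those classes separately, with their labeled fractions. Next time, collect several samples between 24 and 48 hours. The envelope explanation is unproven, so test the dark sample with a ribosomal RNA probe and RT-qPCR.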